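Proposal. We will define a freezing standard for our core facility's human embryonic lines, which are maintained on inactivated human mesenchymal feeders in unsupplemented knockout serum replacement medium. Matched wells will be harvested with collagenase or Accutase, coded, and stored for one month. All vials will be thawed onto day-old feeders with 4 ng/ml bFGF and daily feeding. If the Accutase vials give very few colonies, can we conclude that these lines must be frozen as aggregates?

Review. Both treatments will be judged through a shared recovery condition that is presumed helpful. Sharing a condition doesn't make it neutral. An additive that is essential in one system can inhibit in another, and any loss that it causes gets charged to the treatment under test.

Here the additive is bFGF. On these feeders it suppresses single-cell recovery, and even without freezing, 4 ng/ml can cost half to three quarters of the colonies. Your Accutase counts would be too low, and the facility might reject its more productive method.

With bFGF absent, Accutase single cells from these feeders give more colonies after thawing than collagenase clumps, with no ROCK inhibitor. More founders per well and more even DMSO uptake are the likely explanations. The margin is uncertain, and because enzyme and aggregate size change together, your design can compare procedures but can't establish a need for aggregation.

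Please omit bFGF for the whole recovery period, as withholding it for two days rescues only part of the loss. Freeze one well per vial, thaw into triplicate wells, and score undifferentiated, alkaline phosphatase-positive colonies at about day 12. Divide by the fraction of a harvested well seeded, and verify karyotype and markers before setting the standard.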